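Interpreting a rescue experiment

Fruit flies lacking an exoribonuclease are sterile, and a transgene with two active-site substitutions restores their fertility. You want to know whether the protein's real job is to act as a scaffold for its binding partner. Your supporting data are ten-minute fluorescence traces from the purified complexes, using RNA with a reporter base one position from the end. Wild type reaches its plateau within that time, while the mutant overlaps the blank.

These traces brighten only after the enzyme removes the terminal nucleotide and then the reporter. Two excisions create a lag, which should grow as catalysis slows. Your mutant could therefore be flat for ten minutes and still process RNA over hours. The scaffold argument depends on its being inactive, so examine that first.

The substitutions alone are no guarantee. For the similar SARS-CoV-2 mutant nsp14 D90A/E92A, there is limited evidence of nsp10-dependent activity with 2-aminopurine, while FRET and gel assays can detect none. This unresolved disagreement cannot predict what your enzyme will do.

1. Repeat the assay, starting from about 10 µM duplex RNA, 0.1 µM nuclease, 1 µM partner and 2 mM magnesium at 30°C. For 2-aminopurine, use 310 nm excitation and 380 nm emission.
2. Take substrate without enzyme as zero and equimolar free reporter as full conversion. The fraction converted is (F − F_RNA)/(F_free − F_RNA).
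3. Above all, extend the read. Conversion roughly follows 1 − exp(−3rt/T), with r the relative rate and T wild type's time to 95%. An enzyme with 5% activity would need about 5T to get halfway. A terminal reporter avoids the two-excision lag.
4. Compare lags and subsequent linear slopes per unit enzyme. Late endpoints flatter slow mutants.
5. Do not dismiss a late rise as stray RNase. Purify the subunits separately, then test the partner alone, each nuclease alone, and each pair at matched concentrations. Comparable cleavage by one component suggests contamination. Cleavage only by the pair supports intrinsic activity, but cannot exclude wild-type carryover.
6. Test the same preparation by FRET or gel, and report detection or nondetection with your conditions and detection limit.

If activity is detected, the rescue may reflect weak catalysis and does not establish a scaffold role. If none is detected, the scaffold interpretation gains support, within the sensitivity of your assay.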